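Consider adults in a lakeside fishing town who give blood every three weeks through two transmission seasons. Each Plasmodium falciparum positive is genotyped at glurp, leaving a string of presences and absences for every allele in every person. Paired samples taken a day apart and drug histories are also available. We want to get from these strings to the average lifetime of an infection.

An absence between two presences can mean a missed detection or two separate episodes. Where same-genotype relapses occur, second episodes are easy to invoke, so fits tend to split infections and underestimate their length. This parasite is falciparum, which cannot relapse. A second episode requires a fresh inoculation with that allele, and the conventional likelihood is appropriate.

Let allele g arrive at rate λ_g. An infection survives beyond age t with probability S(t) = exp[−(t/s)^k]. Integrating S gives the mean d = sΓ(1+1/k), so s = d/Γ(1+1/k).

While present, the allele is detected with probability q per sample. Thus m positives among n samples contribute q^m(1−q)^(n−m). The paired samples supply a prior for q, with 0.7 a reasonable starting point.

Multiply the arrival, duration and detection terms, censoring natural duration at treatment or study end and suspending arrivals during prophylaxis. Add priors, then sample histories and parameters by MCMC.

After the customary simulation check, which matters most when q or k is low, report d as an estimate with uncertainty on both sides.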